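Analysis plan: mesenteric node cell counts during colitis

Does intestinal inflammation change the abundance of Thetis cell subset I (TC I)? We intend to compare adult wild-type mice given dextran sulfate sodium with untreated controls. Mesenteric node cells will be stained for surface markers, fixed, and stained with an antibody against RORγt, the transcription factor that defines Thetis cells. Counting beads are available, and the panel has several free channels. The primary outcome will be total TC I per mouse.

The natural first move would be to select RORγt-positive cells and divide them into subsets. We will not derive our primary outcome that way. In steady-state mesenteric nodes of two-week-old mice, about 40–50% of TC I show no Rorc-Venus reporter signal, although their transcriptomes identify them as TC I. Most of those cells also escape RORγt-Cre fate mapping. A count that requires RORγt could therefore omit part of the subset, and it could shift between groups because expression changed while cell numbers stayed the same.

Samples will be analysed in this order.

1. We will select live, single, CD45-positive cells. CD45 is included because NCAM1, our identifying marker, is also found on neural and some stromal cells.
2. We will exclude cells positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, along with cells high for Siglec-F.
3. We will retain cells that are high for MHC class II and positive for NCAM1, which sets TC I apart from conventional dendritic cells.
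4. We will use the beads to convert all events in this gate to cells per mouse.
5. Only then will we display RORγt staining, within that final gate.

How much an RORγt requirement loses is not established for antibody staining, adults or inflammation, and all three apply here. We will therefore measure the gap directly instead of scaling our counts by the pup percentage. Within a single stained sample from each group, we will count the final gate with and without the requirement:

Candidate TC I excluded = all cells in the final gate − RORγt-positive cells in the final gate.

Any count given for comparison with conventional gating will be headed "RORγt-positive TC I". The primary comparison between colitis and control mice will use the whole final gate, with its positive and negative fractions reported alongside.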